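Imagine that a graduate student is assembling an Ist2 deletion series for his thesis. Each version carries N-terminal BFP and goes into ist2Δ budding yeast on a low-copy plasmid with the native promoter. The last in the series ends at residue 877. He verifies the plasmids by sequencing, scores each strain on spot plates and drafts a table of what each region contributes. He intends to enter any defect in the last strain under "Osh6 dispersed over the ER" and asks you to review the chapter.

A table like this comes from pairing each deletion with a growth score and assuming that the remaining protein behaves normally. For the last entry, that assumption is unsafe. BFP-tagged Ist2[1–877] mislocalizes and looks aggregated in ist2Δ cells, even at this modest expression, so poor growth could simply mean too little working Ist2. Not every lab gets the same result, and he needs to see what his version does.

He should image several transformants beside full-length Ist2, using an ER marker. He should also add a version ending in a CAAX prenylation motif, which restores normal localization. It serves only as a control, since it returns the tail to the plasma membrane.

If the truncation fills the ER evenly, nuclear ring included, he should confirm that it is intact and recruits Osh6. If it is clumped, faint or misplaced, the first things to try are a different tag or endpoint, though neither is a proven repair. He should write "Osh6 dispersed over the ER" only beside a construct that passes these checks.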